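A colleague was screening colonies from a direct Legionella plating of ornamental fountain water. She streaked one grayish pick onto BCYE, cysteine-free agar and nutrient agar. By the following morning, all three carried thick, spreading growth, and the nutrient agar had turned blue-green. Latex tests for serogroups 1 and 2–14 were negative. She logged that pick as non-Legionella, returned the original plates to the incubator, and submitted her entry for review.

Her entry is correct. A reviewer should question such a rejection when the colonies look like Legionella and growth without cysteine is slow and scanty. Some L. pneumophila combine that behavior with negative latex, and they need a presumptive label until mip qPCR or MALDI-MS settles the matter.

This pick flourished overnight on ordinary nutrient agar, which Legionella does not do, and its pigment suggests Pseudomonas aeruginosa. Approve the rejection without extra testing, and let her continue reading the original plates on schedule.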